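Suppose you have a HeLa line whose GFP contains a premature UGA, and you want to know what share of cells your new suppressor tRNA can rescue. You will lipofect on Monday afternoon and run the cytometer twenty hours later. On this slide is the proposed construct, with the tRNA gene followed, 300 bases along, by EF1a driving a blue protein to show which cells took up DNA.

Put the blue marker on a second plasmid, and check that no mammalian resistance cassette stays behind with the tRNA. You learned that Pol III makes tRNA and Pol II makes messenger RNA, so you might expect them to ignore each other. Yet a strong Pol II cassette on the same molecule can shrink the rescued population severalfold, to below two percent by the time you harvest. Would turning it around help? Probably not, since tandem and convergent arrangements both suffer.

Now, here is why people get fooled. There are lots of blue cells, and the few green ones are about as bright as ever. So you conclude that the transfection was fine and your tRNA rarely works.

The number to watch is green cells as a percentage of all live cells. Get it for the tRNA plasmid alone, the combined construct and the mixture, matching copies and topping up with promoterless DNA. Use marker alone for background. Do run that pilot, because the evidence here is narrow, and you need to confirm that separation preserves rescue.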